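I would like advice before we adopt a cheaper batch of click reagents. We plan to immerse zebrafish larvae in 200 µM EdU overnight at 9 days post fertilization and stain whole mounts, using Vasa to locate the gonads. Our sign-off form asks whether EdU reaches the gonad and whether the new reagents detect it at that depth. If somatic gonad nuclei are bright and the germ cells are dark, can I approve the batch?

Yes, provided that the signal is absent from larvae given no EdU. Bright somatic nuclei become misleading when someone uses them to argue that dark germ cells are not dividing. In larval zebrafish, multiplying germ cells can go unlabeled after immersion. Labs differ on this, so anyone who later studies germ cell proliferation should check labeling in germ cells known to be multiplying.

Your form asks only about entry and detection, and labeled somatic cells inside the gonad demonstrate both. Nothing in that decision depends on what the germ cells are doing.

Expose one group of siblings, fix them together, and divide them between the old and new reagents. Include unexposed larvae in each reaction to establish background. Image the gonads at similar depths with identical settings, and compare the brightness of somatic nuclei and the share that are labeled. If the new reagents give clear nuclear signal comparable to the old, with clean unexposed controls, record that entry and detection work and approve the batch.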